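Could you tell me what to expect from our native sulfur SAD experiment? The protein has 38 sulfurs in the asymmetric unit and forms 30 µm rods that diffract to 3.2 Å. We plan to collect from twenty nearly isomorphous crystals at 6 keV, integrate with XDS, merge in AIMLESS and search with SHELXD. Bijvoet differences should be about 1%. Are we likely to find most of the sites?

Your answer rests on a tiny difference between large numbers, pooled from samples that must first be put on one scale. Repetition shrinks random noise, but it need not remove the errors that scaling leaves behind, and if these rival the difference, they can hide it.

Here the large numbers are Friedel mates, and a 1% gap leaves very little room. You could see an anomalous correlation near zero and only a few correct sites, and then give up on crystals that were good enough.

The merging program alone can decide this experiment, probably through such residual errors, although the evidence comes from one protein. Before discarding or collecting anything further, give all twenty consistently indexed, unmerged data sets to phenix.scale_and_merge, with Friedel mates separate. It scales locally and weights data sets to preserve anomalous differences. Take those intensities into SHELXC and SHELXD. Plan for a multiplicity of roughly 250 or more, counting mates separately, and an overall I/σ above about 125, because values of 60 to 70 for either can still leave you without a solution.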